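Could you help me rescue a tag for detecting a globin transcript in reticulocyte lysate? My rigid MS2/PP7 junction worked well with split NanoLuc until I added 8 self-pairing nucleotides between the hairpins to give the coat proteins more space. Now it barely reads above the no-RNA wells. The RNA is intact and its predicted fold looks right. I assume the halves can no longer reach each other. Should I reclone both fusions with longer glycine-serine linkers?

Try a longer RNA spacer first. Your insert probably turned the proteins away from each other, which flexible linkers are unlikely to fix. Twist is about 33 degrees per base pair, and eight self-pairing nucleotides make four pairs, giving roughly 130 degrees. That can behave as a half turn.

Build additions from 0 to 24 nucleotides in steps of two, and compare them at equal RNA amounts. Expect partial recovery around 18 to 22, where the hairpins realign and distance merely dims them. Those positions come from limited evidence, but a rebound would argue against reach alone.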